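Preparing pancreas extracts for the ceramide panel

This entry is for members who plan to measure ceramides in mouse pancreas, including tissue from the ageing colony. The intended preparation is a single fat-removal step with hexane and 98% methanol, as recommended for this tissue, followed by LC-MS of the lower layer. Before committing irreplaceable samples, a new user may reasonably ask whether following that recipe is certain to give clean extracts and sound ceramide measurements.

The recipe is the right starting point, but it is a compromise. Expect about a quarter less ceramide signal than with anhydrous methanol, and allow for extra cleanup of fatty samples.

1. Add deuterated ceramide before extraction. It must go through the same losses as the analytes to be able to correct for them.
2. Prepare methanol with 2% (v/v) water, measuring carefully. This curbs the triglyceride and cholesteryl ester carryover seen with anhydrous methanol. Never substitute the 95% bottle, since 5% water costs more than half of the ceramide signal while leaving major phospholipids and hexosylceramides mostly in place.
3. Dry extract from about 3 mg of tissue, and add 2 mL of hexane and 1 mL of the prepared methanol. The expected losses apply to one partition at this ratio, and describe relative signal, not absolute recovery.
4. Vortex three times for 30 seconds each and centrifuge at 5,000 rpm for five minutes, to mix and then separate the phases.
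5. Before the main batch, run aliquots of one spare extract at 0% and 2% water. Measure ceramide, standard and triglyceride in both layers, because phospholipid peaks will not reveal the loss. Include any short-chain or extra-hydroxylated targets, which may behave differently.
6. Compare the layers. Less ceramide in methanol and more in hexane shows partition loss. Less in methanol with no gain in hexane calls for a search for handling loss or ion suppression. No change means no extra cost from water.
7. Confirm that the ceramide-to-standard ratio is constant between water levels. Only then can you trust the correction.
8. Check residual triglyceride in your fattiest extract. If it is excessive, first try larger volumes or repeated partitions, then repeat steps 5 to 7, since either change may alter the loss.
9. Once these checks pass, run the whole batch at the least water that clears enough fat.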